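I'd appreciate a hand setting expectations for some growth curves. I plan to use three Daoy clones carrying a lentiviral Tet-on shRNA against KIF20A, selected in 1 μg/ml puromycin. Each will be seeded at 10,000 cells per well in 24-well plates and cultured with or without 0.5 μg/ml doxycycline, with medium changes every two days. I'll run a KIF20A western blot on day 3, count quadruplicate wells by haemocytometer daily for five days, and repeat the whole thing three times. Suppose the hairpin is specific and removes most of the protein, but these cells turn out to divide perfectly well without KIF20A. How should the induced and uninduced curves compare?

If losing KIF20A leaves division intact and the hairpin hits nothing else, the only remaining difference between your groups is doxycycline itself. It can slow growth by inhibiting mitochondrial translation, but substantial slowing generally takes several μg/ml or more. At 0.5 μg/ml for five days, any effect is likely to be smaller than haemocytometer counting scatter. Each clone is also compared with itself, so integration site, puromycin selection and feeding schedule are shared.

Your day 3 blot should show strong depletion, while the induced and uninduced curves for each clone should essentially overlap, with similar doubling times and day 5 counts, even if the three clones grow at somewhat different rates.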